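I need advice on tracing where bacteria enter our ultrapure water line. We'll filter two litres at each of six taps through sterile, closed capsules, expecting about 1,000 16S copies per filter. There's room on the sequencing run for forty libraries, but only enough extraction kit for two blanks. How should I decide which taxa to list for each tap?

Room air would be most people's first concern, but closed capsules keep it out. The harder problem is that your signal is small enough for single foreign molecules to register. Such molecules are dealt unevenly among reactions, so no control holds the same hand as any sample. A kit organism landing only in tap four's PCR would look like an entry point, and you might dismantle sound plumbing.

Because minor reagent contaminants run at a copy per PCR or fewer, don't list a taxon just because the blanks lack it. Spend ten libraries on splitting each blank five ways before PCR. If a dominant contaminant runs through them all, call its abundance in a given tap's sample C. List taxa above C, leave out those under 0.2 × C, and mark those between as likely only if every blank is free of them. If there's no consistent contaminant, you have room for triplicate PCRs of all six taps. Then list only what reproduces and isn't accounted for by the controls.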